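In packs of crop insecticides and fungicides sold in France, the assayed content of active ingredient ranges from about a quarter below the label to roughly 40% above it. Gaps exceeding 10% occur in both solids and liquids, although some liquids match within 5%. Toxicity tests dosed by the label carry any real gap into every dose, and neither careful weighing nor sprayer calibration reveals it. An understrength pack makes the substance look safer, while an overstrength one exaggerates its toxicity.

The largest gaps far exceed the scatter between repeat assays. Loose manufacturing control is one possible explanation, and a consistent sampling or assay bias is another. So check both your pack and your assay.

Mix the pack well and analyse three separately diluted portions by chromatography against a certified standard. Include a portion spiked with a known amount to measure recovery. If recovery or replicate agreement is poor, fix the sampling or assay before correcting any dose. Otherwise, use the label if the result matches it within assay uncertainty. If it differs, use the measured content and report both.

The product mass to weigh (g) is 1000 × R × V ÷ (D × C). Here R is the target rate (g/ha), V the batch volume (L), D the spray deposit (L/ha) and C the active content (g/kg). With C in g/L, the answer is in millilitres.

One workable way to track delivery is to assay the spray solutions and measure the deposit before, during and after each series. For example, weigh a disc of known area before and just after spraying. A deposit of 1 µL/cm² equals 100 L/ha. Multiply solution concentration (g/L) by deposit (L/ha) to obtain the delivered rate (g/ha). It isn't established that this gives better toxicity estimates than using the label and a calibrated sprayer.

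Whether similar gaps occur in other lots, markets, herbicides or veterinary products isn't established, so check those packs too. Do the same for feeding, dipping and aquatic tests, because a stock error passes into the dose whatever the route or species. If you cannot run an assay, first try to obtain a certificate of analysis for the lot, and report rates as nominal.

The label is enough when you express results per amount of formulated product from that pack, or only rank groups dosed from the same stock. It also suffices when doses come from residues measured in animals frozen immediately after spraying. Otherwise, assay the pack whenever a dose shift of 25 to 40% could change your conclusion.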